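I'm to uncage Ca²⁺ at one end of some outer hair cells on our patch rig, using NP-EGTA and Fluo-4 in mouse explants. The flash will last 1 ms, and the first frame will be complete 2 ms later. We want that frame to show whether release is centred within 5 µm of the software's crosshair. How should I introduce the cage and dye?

Local release in a long cell makes me pause over pipette loading, because a reagent that binds the signal can reshape it. An attached pipette probably acts as a sink by renewing the chelator, and spread can become slow and lopsided.

That may well happen here, but it misleads only when the answer depends on travel. I'm locating the starting point. In three milliseconds, Ca²⁺ in cytoplasm moves about a micrometre at most, and slowing it further can't shift the bright spot by five.

I'll fill the cells through an ordinary whole-cell pipette, flash, and compare the first frame's peak in (F − F₀)/F₀ with the crosshair.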